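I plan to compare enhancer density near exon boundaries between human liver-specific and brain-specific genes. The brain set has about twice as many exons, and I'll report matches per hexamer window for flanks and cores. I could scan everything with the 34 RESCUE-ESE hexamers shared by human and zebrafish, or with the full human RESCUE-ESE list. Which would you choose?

Best answer. The unequal set sizes affect precision, but they won't inflate a density calculated per window. Your plan does resemble comparisons in which a predicted catalogue creates the contrast that it is supposed to measure. That trouble needs the groups to be scored with different catalogues, one of them unrepresentative.

It probably arises when zebrafish and human are each scanned with their own list. The fish hexamers are mostly C-rich and A-poor, and favour amino acids avoided near exon ends, although fish and mammalian boundaries look alike. Hence the advice to test composition and motif-free trends before such scans.

Both of your groups are human and get the same list, so there is no difference between lists to mistake for biology. Retreating to 34 hexamers would just leave fewer matches to count. Use the full human list, and compare each flank with its core as planned.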